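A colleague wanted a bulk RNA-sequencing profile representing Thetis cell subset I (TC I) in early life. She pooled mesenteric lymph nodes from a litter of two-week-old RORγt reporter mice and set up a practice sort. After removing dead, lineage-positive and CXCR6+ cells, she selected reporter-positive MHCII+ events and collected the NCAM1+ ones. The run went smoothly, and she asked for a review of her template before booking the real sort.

Remove the reporter requirement from the sort. TC I express so little RORγt that, in these nodes at this age, her template sends nearly half of them to waste. The library would represent only the cells with the most reporter signal. She should collect all live, single, CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, placing the NCAM1 boundary with a fluorescence-minus-one control. Switching to RORγt-Cre fate mapping would leave most of the discarded cells unlabelled. She can still record the reporter, and should expect only a little over half of the collected cells to show it.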